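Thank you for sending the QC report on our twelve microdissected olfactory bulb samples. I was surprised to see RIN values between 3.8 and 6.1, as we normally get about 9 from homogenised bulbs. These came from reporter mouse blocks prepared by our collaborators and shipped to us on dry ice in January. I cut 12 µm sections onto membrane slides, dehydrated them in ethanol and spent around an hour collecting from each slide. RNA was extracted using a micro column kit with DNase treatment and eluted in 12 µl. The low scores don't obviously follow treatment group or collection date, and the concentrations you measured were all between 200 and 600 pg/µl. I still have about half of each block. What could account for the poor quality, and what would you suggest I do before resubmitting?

My first suspicion is how the blocks were prepared, so please ask your collaborators whether the tissue was fixed. Reporter mice are often perfused with PFA and the tissue soaked in sucrose to preserve fluorescence, and the frozen blocks look much like fresh ones.

I would consider these causes, in order:

- Fixation crosslinks RNA, so a standard column kit recovers a small, poor-quality fraction. If the tissue was fixed, switch to an FFPE kit with proteinase K digestion and heat reversal.
- An hour of collection can allow degradation, particularly in unfixed sections in a humid room. Finish dehydration in fresh anhydrous ethanol, keep waiting slides desiccated, and aim for 20 to 30 minutes per slide, lysing immediately afterwards.
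- The blocks may have suffered delayed freezing or a thaw. That damage is irreversible, so you would need a tolerant library prep or new tissue.

RIN is also unreliable at 200 to 600 pg/µl, which may explain some of the scatter. Even good microdissected samples often score nearer 7 than 9.

To separate the causes, take one high-scoring and one low-scoring block. From each, extract a few whole sections straight from the cryostat, a set after dehydration, and a set after an hour on the microscope. If fixation is confirmed or uncertain, put another set through an FFPE kit.

A much higher yield with that kit points to fixation. Good RNA that deteriorates on the slide points to handling, while poor RNA from untreated sections of confirmed unfixed tissue implicates the blocks.

Please hold off cutting the rest until then, and keep the existing eluates at −80°C. We should also check DV200, the percentage of RNA longer than 200 nucleotides, on the existing traces. Above roughly 50%, your remaining few nanograms should suit a random-primed, low-input total RNA prep, and 30 to 50% is worth a pilot. You may not need to recollect at all, provided all twelve get the same prep.

If you do need new tissue and the reporter is bright eGFP, ask for perfusion with PBS and 20% sucrose, then 30% sucrose overnight before freezing, with no fixative. This can preserve both fluorescence and RNA, but check both on dried sections from one mouse first.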